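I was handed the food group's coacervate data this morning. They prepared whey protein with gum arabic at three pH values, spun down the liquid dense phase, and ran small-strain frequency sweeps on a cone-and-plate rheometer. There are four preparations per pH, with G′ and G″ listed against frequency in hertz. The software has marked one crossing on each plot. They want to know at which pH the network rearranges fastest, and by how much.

What catches my eye is that each plot offers one crossing, although a coacervate can have two relaxation modes. Changing pH could shift their relative weights. Once the fast mode's viscosity is above roughly a quarter of the slow one's, the inverse crossover lies nearer the fast time. I could end up comparing chain motion at one pH with network rearrangement at another, and be short by severalfold or even more than tenfold. So I need to fit the full curves.

First I'll convert to ω = 2πf. Then I'll fit both moduli together to two Maxwell components:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

The viscosities and times will be shared and nonnegative, with τ₀ < τ₁. I'll minimize logarithmic residuals from several starting points.

Next I'll see whether something simpler will do, judging by residuals and an information criterion. If I can't distinguish τ₀ from zero, I'll fix it there and retain η₀ω in G″. If one mode is enough, I'll use one.

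For uncertainty, I'll bootstrap over preparations. I also need 1/τ₁ inside the measured window, and I'll request lower frequencies if τ₁ wanders. Its standard error can approach half its value, so small differences may stay unresolved.

As a check, η₀ + η₁ should match low-frequency G″/ω and roughly agree with bead tracking, if they can do it. I won't substitute the low-frequency limit of G′/(ωG″) for the fit, since that only averages the times by viscosity.

My reply will rank the pH values by τ₁, shortest first, with ratios, intervals, τ₀ and η₀/η₁. I'll mention that assigning the slow mode to network rearrangement is an inference. If a sample has gelled, ages quickly or shows a broad spectrum, I'll say that it may have no single reconfiguration time.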